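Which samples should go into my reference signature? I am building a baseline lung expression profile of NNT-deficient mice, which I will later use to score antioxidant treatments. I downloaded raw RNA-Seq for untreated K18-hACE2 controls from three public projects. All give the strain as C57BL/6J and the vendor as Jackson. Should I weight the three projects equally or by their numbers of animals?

First find out which animals are deficient, because no weighting will repair a reference built from the wrong genotype. K18-hACE2 has SJL/J ancestry, and Jackson-derived mice can carry intact Nnt. This can affect a whole project or a few mice within a backcrossed colony. Its frequency in current stock is not established, so check every sample.

Take exons 2 and 9 from a full-length Nnt transcript, making sure your exon 9 sits within the deletion. Run BBDuk against each with 31-base exact matching, counting a pair once if either mate hits. Skip gene-level counts, since deficient mice still transcribe the remaining exons.

Exclude mice with clear support for both exons. For those lacking exon 9, compute 0.5 × exon 2 count × the exon 9/exon 2 ratio in similarly prepared carriers. Keep them if that is comfortably above five. Otherwise leave them out as unknown, unless the depositors can do PCR.

Then choose weights for whatever remains, allowing for project effects. The profile will describe deficient mice, but it will not show which features NNT loss causes.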